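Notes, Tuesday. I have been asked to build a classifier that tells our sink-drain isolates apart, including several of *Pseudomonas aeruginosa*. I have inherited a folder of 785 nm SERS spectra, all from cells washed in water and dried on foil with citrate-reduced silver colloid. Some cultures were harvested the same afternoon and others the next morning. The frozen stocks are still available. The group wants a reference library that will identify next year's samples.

Drying with silver appears to release whatever the cells held at harvest, so even a normally secreted pigment can dominate after washing. If I treat these as fixed purine fingerprints, my classifier may learn harvest time. An afternoon *P. aeruginosa* culture could give mostly pyocyanin, while the same isolate, blue-green by morning, gives almost none. Sorting by broth colour won't rescue the folder.

So I need a time course before any training. I'll start each isolate at OD 0.15 and harvest at 3, 6 and 24 hours, in triplicate on three days. Every harvest gets adjusted to OD 0.3 and plated, because density can change the pattern in ways normalisation cannot undo.

I'll compare whole spectra with pyocyanin and nucleobase standards on our colloid. Blank colloid, medium, filtered final wash and supernatant from an undried cell-colloid mixture will show whether the bands need dried cells.

The evidence for release is indirect, and isolates differ, so I'll let my own replicates choose the harvest time. Then I'll fix it for both library and unknowns.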